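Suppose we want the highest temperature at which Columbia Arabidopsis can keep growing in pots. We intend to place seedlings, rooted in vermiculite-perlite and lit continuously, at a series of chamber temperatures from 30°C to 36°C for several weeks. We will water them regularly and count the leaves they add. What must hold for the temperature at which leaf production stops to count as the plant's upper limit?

A leaf count falls when any requirement for growth goes unmet, so temperature must be the only thing limiting it.

Yet heating changes the air's drying power too. That power, the vapor pressure deficit, equals saturation vapor pressure × (1 − RH/100), where RH is percentage relative humidity. At 50% humidity, it rises from about 1.3 kPa at 22°C to 2.7 kPa at 34°C. A stall could therefore reflect either change.

Raising humidity to 80% brings the latter figure down to about 1.1 kPa. Arithmetic cannot tell us what plants require, but unsystematic observation puts Columbia's need at roughly 80% or higher above about 32°C. We therefore adopt that level, log conditions at the plants and match the deficit in cooler chambers.

Where humidifying is costly, we first compare ordinary conditions, sub-irrigation and humid air at the intended temperature and duration. Equal growth makes humidification unnecessary, rescue by sub-irrigation calls for better watering, and universal failure calls for less heat. If only humid plants grow, or we run no comparison, we measure the limit at 80% or above.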